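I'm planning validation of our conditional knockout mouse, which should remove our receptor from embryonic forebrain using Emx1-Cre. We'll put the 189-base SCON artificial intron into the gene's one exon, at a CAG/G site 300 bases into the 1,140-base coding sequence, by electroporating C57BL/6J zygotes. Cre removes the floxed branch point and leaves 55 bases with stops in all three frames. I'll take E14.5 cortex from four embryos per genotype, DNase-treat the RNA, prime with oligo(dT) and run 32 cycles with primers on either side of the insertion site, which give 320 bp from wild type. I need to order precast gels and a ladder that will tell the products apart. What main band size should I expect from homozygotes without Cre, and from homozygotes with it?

Without Cre, the intact intron should splice out of its favourable CAG/G context and restore the wild-type message, giving 320 bp. Unspliced RNA would give 320 plus 189, or 509 bp, but that should be minor in oligo(dT)-primed cDNA. With Cre, retention of the remnant gives 320 plus 55, or 375 bp.

Could the remnant still splice out? It has lost its branch point, and 55 bases is below the roughly 65 to 70 that mammalian introns usually need, so efficient removal is unlikely. The surviving donor has no downstream exon to join, and a single-exon gene offers no exon skipping. A cryptic acceptor is possible, but nothing here points to one.

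Could decay erase the 375 band? The stops arrive about a quarter of the way through the coding sequence, but there is no downstream exon junction to trigger the usual efficient nonsense-mediated decay. The extra 840 or so untranslated bases might reduce stability, but I would still expect detectable message.

That message competes with RNA from cells Emx1-Cre misses, including interneurons, vessels and meninges. Recombination begins around E10.5, leaving four days for old transcripts to clear, against typical half-lives of hours. If I assume 85% of the dissected cells have recombined, the others would need nearly six times as much receptor message per cell to make the bands equal. I cannot exclude that, but it seems unlikely for a receptor being targeted in the Emx1 lineage. The small length difference should add little amplification bias, although 32 cycles may reach plateau, so intensities will be only approximate.

Genomic DNA matters because the recombined allele also gives 375 bp. DNase should deal with it, but product size would not reveal a failure. As for resolution, 55 bp is a 17% difference, comfortably within reach of agarose.

I expect a main band of 320 bp without Cre and 375 bp with Cre, probably with a weaker 320 bp band in the latter. I am very confident of the sizes and fairly confident that 375 will dominate. I would order 2% agarose gels and a 50 bp ladder, and include a control without reverse transcriptase.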